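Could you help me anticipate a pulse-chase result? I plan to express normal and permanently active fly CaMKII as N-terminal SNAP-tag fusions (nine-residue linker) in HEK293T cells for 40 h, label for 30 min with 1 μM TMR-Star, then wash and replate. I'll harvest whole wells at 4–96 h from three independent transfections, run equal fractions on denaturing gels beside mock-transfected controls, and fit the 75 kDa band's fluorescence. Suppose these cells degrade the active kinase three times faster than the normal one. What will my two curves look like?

The fluorescent band reports full-length protein that was present during the pulse. TMR-Star is attached covalently and survives denaturation, while the gel separates the fusion from free dye and fragments. Cell division spreads the label among daughters, but loading equal fractions of whole wells prevents this from appearing as decay.

One concern is that the labelled tag might itself drive degradation. This would add a common rate to both constructs and compress their difference. If tag-driven loss equalled the normal kinase's own rate, a threefold difference would become twofold. The natural repair protein from which SNAP derives is indeed degraded after alkylation, but the engineered tag is much more stable and can follow proteins over days. It is unlikely to dominate here.

Residual dye could also label newly made kinase and flatten the curves. To hide a threefold difference, it would have to replace a substantial share of the lost signal throughout the chase. Thorough washing and replating leave a small, dwindling supply, so a slight early shoulder is more plausible than lasting distortion.

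Both curves should therefore fall approximately exponentially, with the active kinase falling about three times faster. After background subtraction and normalisation to each construct's 4 h value, a semilogarithmic plot should give two nearly straight lines with slopes in a ratio of about three to one. For illustration, if the normal half-life is 48 h, the active half-life will be 16 h. At 24, 48 and 92 h after the first harvest, about 71%, 50% and 26% of the normal signal would remain, against 35%, 13% and 2% of the active signal. The active band may also start fainter because less accumulates before labelling, and its last points may approach background, so the earlier harvests will best define its rate.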